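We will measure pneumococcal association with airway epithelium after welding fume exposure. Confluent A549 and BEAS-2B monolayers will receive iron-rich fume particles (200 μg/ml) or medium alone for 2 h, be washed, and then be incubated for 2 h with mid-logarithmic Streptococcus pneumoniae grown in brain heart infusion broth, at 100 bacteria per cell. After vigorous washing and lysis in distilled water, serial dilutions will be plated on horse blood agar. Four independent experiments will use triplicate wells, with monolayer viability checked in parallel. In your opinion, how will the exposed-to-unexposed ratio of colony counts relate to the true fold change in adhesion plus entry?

I start by asking what could separate colony counts from cell-associated bacteria in one arm only. Losses during washing, water lysis and plating should be similar in both, as should the tendency of a pneumococcal chain to give one colony, so these largely cancel in the ratio.

I wonder first about leftover fume, since insoluble particles will not all wash off and could hold bacteria themselves. To mimic a doubling, they would have to retain as many pneumococci through vigorous washing as the whole untreated monolayer does. With loose particles removed before infection, others taken into cells, and little plastic exposed at confluence, I expect a much smaller contribution.

Could the iron feed the bacteria? A spurious twofold rise would need a whole extra doubling within two hours. These bacteria arrive from rich broth, unlikely to be starved of iron, and meet only a washed residue of poorly soluble oxide. That seems too little either to speed growth so much or to kill many of them.

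I also consider cell loss, which would lower the exposed counts. Hiding a twofold rise would mean losing half the monolayer, which is unlikely after this short exposure and should show in the parallel viability wells.

So I expect the colony ratio to track the true fold change in adhesion plus entry reasonably closely, in each cell line. Absolute counts will understate bacterial numbers, but by a similar factor in both arms. The ratio describes viable attached and internalised bacteria together, which is the quantity you want.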